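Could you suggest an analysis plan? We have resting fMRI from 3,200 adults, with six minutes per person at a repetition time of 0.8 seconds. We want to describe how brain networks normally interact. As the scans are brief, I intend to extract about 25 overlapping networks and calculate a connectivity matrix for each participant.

Fit stochastic PROFUMO (sPROFUMO) at 100 and 150 modes, keeping 25 as a reference. In cohorts this large, expect sparser connectivity that agrees far better between people, even with brief scans. Coarse modes probably create spurious edges by squeezing distinct signals into one time course. Larger fits retain your broad networks and add overlapping modes for their parts.

Before comparing matrices, count the non-empty, non-artefactual modes in both group and individual maps. Classic PROFUMO can discard all but about 40, and changing version does not guarantee that the rest survive.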